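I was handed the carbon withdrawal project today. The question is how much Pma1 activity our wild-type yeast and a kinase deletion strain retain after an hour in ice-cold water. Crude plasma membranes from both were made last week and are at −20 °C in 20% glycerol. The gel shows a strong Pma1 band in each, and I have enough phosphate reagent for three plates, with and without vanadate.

I need new membranes. Starvation removes roughly 80% of Pma1 activity, and frozen storage about half, even with glycerol, so these tubes may have nothing measurable despite their bands. Vanadate could fool me because it also inhibits oligomycin-sensitive background ATPases.

I'll regrow both strains, include unstarved controls and assay on preparation day. Parallel wells get no inhibitor, 400 µM vanadate or 40 µM oligomycin. Pma1 is the vanadate-sensitive rate minus the oligomycin-sensitive rate. If that falls within replicate scatter, I'll report it as undetectable.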